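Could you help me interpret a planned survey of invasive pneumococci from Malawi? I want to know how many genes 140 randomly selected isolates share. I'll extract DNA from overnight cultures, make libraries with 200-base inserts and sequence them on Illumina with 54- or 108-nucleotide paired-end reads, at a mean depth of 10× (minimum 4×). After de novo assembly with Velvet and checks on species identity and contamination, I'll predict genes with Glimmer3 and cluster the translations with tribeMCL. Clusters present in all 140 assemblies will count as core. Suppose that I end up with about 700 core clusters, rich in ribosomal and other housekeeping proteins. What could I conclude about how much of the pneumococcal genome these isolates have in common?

A pneumococcal genome carries roughly 2,000 genes, so 700 core clusters would suggest that only about a third is shared. That reading requires every shared gene to be recovered in all 140 assemblies, because a single failure removes it from the core.

The main risk is therefore incomplete assembly. Velvet depends on k-mer coverage, which is lower than read depth. With 54-base reads and an illustrative k of 31, 10× depth gives about 4.4× k-mer coverage, and 4× gives about 1.8×. Assemblies at these depths will contain many gaps and short contigs, leaving genes missing or too fragmented for Glimmer3 to call and tribeMCL to group correctly. Species and contamination checks do not detect this.

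Very little loss is needed to change the answer. If 1,400 genes were truly universal and each had an independent 0.5% chance of being missed per assembly, only about half would survive all 140, leaving roughly 700. Real losses will concentrate in the worst assemblies, but a single 4× genome could lose hundreds of genes. The abundance of ribosomal and housekeeping proteins offers little reassurance, since these would also be prominent in a damaged subset of the core, and short genes fit more easily within small contigs.

The 700 clusters should be read as a lower bound set largely by sequencing quality. The true shared set is probably much larger, roughly 1,200–1,500 genes depending on clustering, so the result would not show that these isolates have only a third of their genes in common. A sound estimate calls for resequencing to about 30–50× or more. With the existing data, it would help to plot clusters missing per isolate against depth, check apparent absences by mapping reads, exclude the poorest assemblies and report a 95% soft core alongside the strict count.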